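Glance at an analysis of grid cells, the neurons that map space, and you might decide that a simple simulation lacks the doughnut-shaped activity pattern found in recordings. But choose time points randomly, instead of keeping the busiest, and the ranking can flip. Busy moments probably mark reliable rhythms in recordings and mere noise in that simulation.

You could just as easily dismiss a soil bacterium as a feeble maker of iron-binding compounds after growing it on succinate, although it makes plenty on glucose. Strains differ in their best carbon source. These cases have no mechanism in common, but in each, choosing a single setting helps choose the winner.

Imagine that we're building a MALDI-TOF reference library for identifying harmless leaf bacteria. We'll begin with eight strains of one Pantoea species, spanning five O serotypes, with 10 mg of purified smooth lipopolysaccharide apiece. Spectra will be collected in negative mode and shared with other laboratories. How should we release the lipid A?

A library invites one recipe for every entry, and varied entries will be served unevenly by it. Acid strength and heating time would be our sampling rule or growth medium. A strain that cleaved poorly might be filed permanently under a minor fraction of its lipid A, with the intact remainder going unseen.

Mild acid really can succeed on several strains and fail on their close relative, so establish cleavage for each. And whereas reanalysing data harms nothing, excess acid degrades lipid A, so work upwards. Start small portions in 1% acetic acid and 1% SDS at 100°C for an hour, alongside a dependable strain. Look for the O-antigen ladder to vanish on a silver-stained gel. For holdouts, go to 2% of each, then 4%, sampling hourly over four hours. Record the gentlest successful conditions with each entry. Before accepting an escalated one, check its spectrum against a separate preparation heated in 1 M acetic acid for 1.5 to 4 hours.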